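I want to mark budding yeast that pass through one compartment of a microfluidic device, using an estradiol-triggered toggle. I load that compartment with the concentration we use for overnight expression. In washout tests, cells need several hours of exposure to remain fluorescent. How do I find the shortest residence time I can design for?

Test stronger estradiol before fixing the residence time, because an overnight dose may switch cells slowly. In a bacterial toggle, fivefold more inducer can shrink hours to about 30 minutes, but yeast needs its own check.

Try 1, 2.5, 5 and 10 times your concentration for 15, 30 and 60 minutes, plus your current exposure. Match the solvent and check growth. After two washes and several divisions, count cells brighter than untreated ones. Design around the shortest exposure that marks enough cells at a tolerated concentration your compartment can actually deliver.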